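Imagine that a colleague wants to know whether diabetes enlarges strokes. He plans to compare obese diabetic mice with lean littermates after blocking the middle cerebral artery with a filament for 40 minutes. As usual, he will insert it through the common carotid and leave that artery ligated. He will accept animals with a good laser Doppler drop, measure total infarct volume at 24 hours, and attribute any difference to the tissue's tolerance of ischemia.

Ligating the carotid and comparing total volumes is routine, but it assumes that the same territory is injured in every mouse. Carotid closure can also infarct tissue served by the posterior cerebral artery, roughly doubling the lesion, and a Doppler probe over the middle cerebral territory does not check for that. This is known in young male Charles River C57BL/6 mice after hour-long occlusions, and labs do not all see the same thing. In his diabetic line it is only a risk, but an uneven share of such infarcts could pass for an effect on tissue tolerance.

He should have hippocampal and thalamic infarcts scored separately and blind in about 20 mice drawn from both groups, keeping track of deaths and exclusions. If none turn up, he can carry on while watching for rare cases.

Otherwise, he should randomly assign pilot animals to his operation or to external carotid entry with a 1.5 mm coating, an open common carotid and a temporary pterygopalatine tie. I would approve the change if it reduces posterior infarcts and still cuts cortical flow by over 80%.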